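Optical density is meant to track how many bacteria a culture holds. In dark liquor from treated wood, it also tracks the liquor, which cells can bleach, probably by breaking down coloured compounds. Growth then reads low in every replicate, unless each culture's supernatant is subtracted. When two things feed one measurement, repetition cannot say which of them changed.

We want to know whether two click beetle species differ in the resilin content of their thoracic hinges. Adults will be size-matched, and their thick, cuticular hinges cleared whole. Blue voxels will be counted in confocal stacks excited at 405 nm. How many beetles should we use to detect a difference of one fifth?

A sample size cannot be chosen until we know what the count contains. Resilin corresponds to the bacteria, and the surrounding cuticle to the liquor. In adult froghoppers and planthoppers, chitinous cuticle fluoresces blue at 405 nm, and confocal autofluorescence separates it poorly from resilin. If beetle cuticle does likewise, counts will run high, and a species with more cuticle could appear richer in resilin. Additional beetles would only make that mistake look more certain.

A hinge has no supernatant to subtract, so begin with a pilot that gives resilin its own channel. Photograph a few hinges of each species under wide-field ultraviolet, then stain overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. After clearing, collect 520–580 nm under 488 nm excitation for resilin, and 410–465 nm under 405 nm for cuticle. Beetles need their own validation, so require the stain to match the photographs in both species. If it does, calculate the sample size from the variation in stained volume between animals.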